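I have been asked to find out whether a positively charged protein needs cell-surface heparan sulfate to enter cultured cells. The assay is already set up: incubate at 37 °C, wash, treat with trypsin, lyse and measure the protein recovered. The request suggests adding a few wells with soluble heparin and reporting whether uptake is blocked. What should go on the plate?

The choice that matters most is how much heparin to add, because it can reverse the answer. For one cationic protein at 7 µM on CHO cells at 37 °C, 12 kDa heparin below 25 µg/mL raises measured uptake as much as fivefold, while 100 µg/mL nearly abolishes it. That protein needs heparan sulfate for most of its normal uptake, yet one low dose would lead me to call it independent.

I can't calculate my way to a safe dose either. Another cationic peptide is strongly inhibited even at around 20 peptides per chain, so mine could go either way. I need four steps.

First, I'll run a series in our own medium at 37 °C, with no heparin and about 25, 8, 3 and 1 proteins per chain. The dose in µg/mL is the protein concentration in µM times the heparin mass in kDa, divided by proteins per chain. With 7 µM protein and 12 kDa heparin, that means roughly 3.4, 10.5, 28 and 84 µg/mL. If nothing inhibits, I'll go higher.

Second, I'll pick the competition control from that curve. If uptake only falls, an inhibiting dose will do. If it rises first, I'll take a higher dose that brings it clearly below baseline.

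Third, before calling any rise entry, I'll image labelled protein by confocal microscopy with surface fluorescence quenched, since surface aggregates might survive trypsin.

Fourth, I'll ask the actual question with no heparin present. I'll give cells mixed heparinases I–III at 0.1 U/mL for 1 h at 37 °C and compare their uptake with that of untreated cells. Glycosaminoglycan-deficient cells would also work, though they can lack chondroitin sulfate too.

I'll order the enzymes today and base my answer on that last comparison, whatever the heparin curve looks like.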